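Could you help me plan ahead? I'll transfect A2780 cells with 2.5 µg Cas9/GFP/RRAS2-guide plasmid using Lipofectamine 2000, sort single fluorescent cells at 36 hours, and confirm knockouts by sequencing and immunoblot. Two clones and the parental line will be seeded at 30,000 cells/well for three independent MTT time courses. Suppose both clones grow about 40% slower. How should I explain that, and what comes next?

Let's start with what we removed. RRAS2 encodes a RAS-related GTPase that feeds growth and survival pathways, including PI3K/AKT, and A2780 carries an activating Q72L allele. Slower growth is therefore what we would expect from losing it.

Could the procedure itself do this? Lipofection, transient Cas9 and sorting stress the cells, but expanding one cell to a million takes about twenty doublings, so that stress should be long gone. Heritable clonal variation or a shared off-target edit can persist, and the parental line doesn't control for those. However, we would need two independent clones each to have a large, similar defect, even though cloning tends to favour good growers. That is possible, but less likely than an effect of deleting an activated oncogene.

We should also ask what MTT measures. Its signal combines cell number with reducing activity per cell, so it cannot separate slower division from more death or lower metabolism. A direct count will check that. If 30,000 cells reach confluence early in our wells, the parental line will plateau first, which would shrink the gap rather than create it.

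So we would explain the result as RRAS2 loss most likely impairing A2780 growth. Next, we re-express guide-resistant RRAS2 Q72L at near-endogenous levels in both clones, alongside empty vector and, ideally, non-targeting clones. Restored growth would establish the cause. Then we use cell counts, EdU and annexin V to distinguish division from survival, and blot for phospho-AKT and phospho-ERK to see which signalling has fallen.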